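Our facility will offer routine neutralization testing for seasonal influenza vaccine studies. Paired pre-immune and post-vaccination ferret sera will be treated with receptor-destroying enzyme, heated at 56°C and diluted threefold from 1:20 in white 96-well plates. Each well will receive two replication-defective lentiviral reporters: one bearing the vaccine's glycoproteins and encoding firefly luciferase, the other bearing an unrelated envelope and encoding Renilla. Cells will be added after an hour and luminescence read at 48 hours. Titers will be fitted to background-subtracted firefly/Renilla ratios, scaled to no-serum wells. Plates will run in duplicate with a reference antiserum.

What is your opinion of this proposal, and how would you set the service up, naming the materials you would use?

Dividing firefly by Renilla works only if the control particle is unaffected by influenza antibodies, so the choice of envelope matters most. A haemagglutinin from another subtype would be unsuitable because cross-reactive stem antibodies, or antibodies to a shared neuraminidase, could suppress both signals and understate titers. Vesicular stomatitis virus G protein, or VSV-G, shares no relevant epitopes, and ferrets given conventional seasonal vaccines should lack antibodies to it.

The ratio demands more than an absence of specific antibodies, however. Could anything else in treated ferret serum inhibit the control particle? Heat deals with complement, and receptor-destroying enzyme with sialylated inhibitors of influenza, but other components survive both and differ between species. Nothing in the proposal shows that they spare VSV-G. If they suppress it, Renilla will be lowest in the most concentrated serum, inflating the ratio just where neutralization should be clearest and pulling titers down. Duplicate plates would share that bias, and the reference antiserum could give the same wrong value every time.

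The service should therefore open only after a control envelope has proved indifferent to ferret serum. Pilot the RD114-derived envelope RdPro alongside VSV-G, as an unrelated candidate with a different receptor, using several treated pre-immune and post-vaccination sera across the whole series from 1:20. Adopt an envelope only if its background-subtracted Renilla stays near 100% of no-serum wells without a dose-dependent trend. Then run the stated protocol with separately produced firefly particles bearing the vaccine's activated haemagglutinin and neuraminidase, HEK293T/17 cells, Denka Seiken RDE II, Promega Dual-Glo and a strain-matched ferret reference antiserum.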